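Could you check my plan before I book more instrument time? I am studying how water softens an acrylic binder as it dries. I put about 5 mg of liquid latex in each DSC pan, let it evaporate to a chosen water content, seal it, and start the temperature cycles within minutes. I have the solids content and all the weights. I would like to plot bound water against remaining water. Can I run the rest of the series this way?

Yes, carry on. Prompt scanning undercounts bound water when water has just been added to an already dried film, which needs about a week of immersion beforehand. Your particles have been surrounded by water from the start, and soaking would erase the drying state you want to measure.

Heat, cool and heat, then integrate the next cooling scan. Divide the heat of the sharp peak near −20 °C by your stated crystallization enthalpy to get free water. Subtract that from the water remaining in the pan, divide by dry polymer mass, and plot.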